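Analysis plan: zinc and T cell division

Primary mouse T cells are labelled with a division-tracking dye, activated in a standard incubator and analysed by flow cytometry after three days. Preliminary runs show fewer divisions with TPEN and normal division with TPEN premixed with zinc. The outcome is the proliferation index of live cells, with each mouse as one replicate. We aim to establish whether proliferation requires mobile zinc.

Zinc reversal will not be used to identify the metal. In air, TPEN captures even tightly held Cu(I) by trapping it as Cu(II). Preloaded zinc blocks that capture, so reversal is expected for either metal.

Cells from each mouse will be split among vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). A three-day viability pilot, including the loaded complex, will set doses, with TPEN starting below 1 µM. Where cell numbers allow, inductively coupled plasma mass spectrometry will measure copper, zinc, iron and manganese.

Arms will be compared within each mouse under these rules:

- If PSP-2 reproduces the inhibition and copper loading abolishes it, we will report copper as implicated and the TPEN effect as unassignable to zinc.
- If only TPEN inhibits despite confirmed copper depletion by PSP-2, we will pursue zinc by imaging, keeping iron and manganese as candidates.
- If a loaded chelator inhibits, we will suspect an action unrelated to metal removal.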